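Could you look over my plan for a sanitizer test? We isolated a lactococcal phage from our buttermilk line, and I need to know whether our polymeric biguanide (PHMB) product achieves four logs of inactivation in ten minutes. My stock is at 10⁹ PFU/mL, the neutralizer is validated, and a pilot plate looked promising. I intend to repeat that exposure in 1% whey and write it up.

Reading one dilution at one time is customary, but it can overstate PHMB's effect. The polymer can bundle intact phages so that many produce one plaque. Neutralizer controls never involve active product and cannot rule this out.

Run three independent time courses with water controls, starting at 10⁷ PFU/mL or more. At 0, 2, 10, 20 and 30 minutes, dilute samples 50-fold into neutralizer. Plate tenfold steps beyond the first expected blank, and work out each titer as plaques × 50 ÷ (mL plated × dilution).

Most importantly, confirm that dilutions agree within counting error and that titers never bounce back beyond control scatter. If either repeatedly fails, write "inactivation not quantifiable, aggregation suspected." Take the highest well-supported titer from ten minutes onward as minimum survival. If it exceeds one ten-thousandth of the control, the product misses your target.

If both hold, report log₁₀(control/treated) as a PFU reduction only, because stable bundles could pass. Evidence on clumping is thin, so seek electron microscopy of treated and untreated phage before claiming kill.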